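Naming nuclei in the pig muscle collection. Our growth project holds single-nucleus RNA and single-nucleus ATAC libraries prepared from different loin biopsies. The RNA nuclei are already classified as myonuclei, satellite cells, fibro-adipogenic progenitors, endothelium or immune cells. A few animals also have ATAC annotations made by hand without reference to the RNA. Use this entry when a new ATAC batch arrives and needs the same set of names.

A common instinct is to train the shared embedding to predict RNA labels, but sharper RNA classes usually bring no better ATAC calls. With GLUE, expect worse ones, even for shared types.

1. Run GLUE without labels, supplying counts and peak–gene links. Binarizing both assays discards information and can cost accuracy.
2. Freeze the embedding and label each ATAC nucleus from its 30 closest RNA nuclei. Labels introduced this late cannot disturb the alignment.
3. Treat any label training as an experiment, because its effect depends on the method. Add λ × RNA cross-entropy to the original loss and compare with λ = 0, keeping seeds and readout fixed.
4. Average recall over shared types in the hand-annotated ATAC nuclei, so that abundant myonuclei cannot conceal failures in satellite cells.
5. Select λ in some animals and assess it in others, to avoid a flattering score. Adopt it only if the gain exceeds the spread among reruns.

This default rests on human and mouse tissue, so steps 3 to 5 are also how we check it for pig.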